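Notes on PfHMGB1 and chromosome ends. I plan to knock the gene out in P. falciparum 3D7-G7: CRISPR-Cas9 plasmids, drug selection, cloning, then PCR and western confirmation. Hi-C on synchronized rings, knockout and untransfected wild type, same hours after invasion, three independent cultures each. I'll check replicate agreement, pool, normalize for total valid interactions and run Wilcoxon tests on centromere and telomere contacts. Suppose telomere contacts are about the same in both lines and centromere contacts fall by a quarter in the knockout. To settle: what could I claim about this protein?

Your knockout will have been through several things the wild type has not, so consider what each leaves behind. Electroporation is a brief injury, many generations past by harvest. The usual selection drugs act on folate metabolism, pyrimidine synthesis or translation, and could slow development while present, but have no obvious way to loosen centromeres heritably. Retained plasmids and cloning can alter subtelomeric chromatin or var expression, which should show mainly at chromosome ends. To explain your result, this history would have to remove a quarter of centromere contacts while sparing telomeres. That is unlikely, particularly if you harvest off drug.

Synchronisation, saponin lysis and formaldehyde are shared by both lines, but could act on slightly different material if the knockout develops at another pace. Centromere clustering varies with stage, so check smears for matched rings and few residual schizonts. Fixation and ligation also affect background interchromosomal contacts, which normalising to total interactions does not correct. Neither should produce a selective fall of this size in three independent cultures, and steady telomere contacts argue against a general library difference.

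You could claim that PfHMGB1 contributes to normal centromere clustering in rings, with no detectable requirement for overall telomere clustering. Show the fall in each culture, since pooled contact bins are not independent observations. The result would not establish direct bridging of centromeres, a segregation defect or a 25% change in physical distance. Complementation would secure the attribution to the gene, and centromere FISH would show how the cluster changes.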